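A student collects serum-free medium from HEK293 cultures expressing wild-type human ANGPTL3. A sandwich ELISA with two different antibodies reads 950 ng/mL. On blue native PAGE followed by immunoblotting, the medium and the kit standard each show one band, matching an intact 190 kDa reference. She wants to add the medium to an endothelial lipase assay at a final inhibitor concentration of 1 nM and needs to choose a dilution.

The native gel shows that both sample and standard consist of intact trimer, as is typical of protein secreted by cultured cells.

**Question 1. When would this kind of ELISA exaggerate the inhibitor concentration?**

It would do so when the sample contains substantial monomer, as human serum appears to. Two different antibodies can bind a single chain, although inhibition of endothelial lipase requires trimerisation. Measuring trimers in that mixture takes a verified sandwich using one monoclonal for both capture and detection.

**Question 2. Does the student need such an assay?**

She does not. Her medium contains no serum, and the gel, which preserves the assembled protein, shows no monomer band. The ELISA is comparing trimer with trimer, so she can accept its reading.

**Question 3. What dilution should she use?**

Dividing 950 ng/mL by 190 gives 5 nM trimer. She needs a fivefold final dilution, such as 20 µL of medium in a 100 µL reaction. Control wells should receive the same volume of medium from mock-transfected cells.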